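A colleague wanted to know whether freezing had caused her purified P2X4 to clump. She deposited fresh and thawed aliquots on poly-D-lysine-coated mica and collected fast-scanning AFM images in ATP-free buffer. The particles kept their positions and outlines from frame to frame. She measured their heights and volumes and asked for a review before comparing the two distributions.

An AFM image shows a protein as its supporting surface holds it, and a grip that prevents wandering may also hinder changes in shape. This matters when the aim is to watch a ligand act. Receptors on polylysine can then appear sluggish or unresponsive, and weaker attachment is worth the extra movement.

Here, the buffer contains no ATP, and the question concerns the sizes of resting particles. There is no triggered response for the coating to delay. Unchanging outlines are expected, and polylysine is a suitable support for these static measurements.

She should go ahead with her comparison. Both aliquots need the same protein concentration, adsorption time, rinsing and imaging force. She should measure height from the local background, count each particle once rather than once per frame, and sample several fields without discarding large objects. Because the tip broadens particles, volumes should be compared under matching tip conditions. A reproducible excess of large particles in thawed aliquots would support clumping, and she has no reason to change the surface.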